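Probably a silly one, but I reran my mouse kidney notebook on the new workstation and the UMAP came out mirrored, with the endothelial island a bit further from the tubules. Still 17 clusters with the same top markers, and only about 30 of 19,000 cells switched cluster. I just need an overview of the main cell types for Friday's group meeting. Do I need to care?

No, you're fine to use it for Friday. A UMAP's orientation is arbitrary, so a mirror image means the same thing, and the gaps between separate islands aren't a reliable measure of how different the cell types are. What matters is that you have the same 17 clusters with the same markers, and about 99.8% of cells stayed put.

Small changes like these are normal on a new machine. Different package versions, numerical libraries or threading can nudge the calculation even with the same random seed, and a few cells on cluster boundaries then fall the other way.

If your notebook assigns cell type names by cluster number, glance at the labels before exporting, since the numbering can change between runs. Then use either UMAP, ideally beside a dot plot with two or three markers per cell type. Save the object with its coordinates and labels so that later figures match your slides.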